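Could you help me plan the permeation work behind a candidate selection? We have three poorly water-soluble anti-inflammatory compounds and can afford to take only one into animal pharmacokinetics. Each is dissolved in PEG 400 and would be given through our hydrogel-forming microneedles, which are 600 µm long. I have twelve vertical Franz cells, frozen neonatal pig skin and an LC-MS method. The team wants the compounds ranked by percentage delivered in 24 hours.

Your ranking will only reflect the compounds if every array stays in the skin, so build each cell around a clamped grid. The hydrogel hardly swells in PEG 400 and must draw water from the tissue. Under a loose weighted basket, needles can come out before that happens, and a couple of empty receivers could put your best candidate last.

1. Measure each compound's solubility and choose enough receiver co-solvent for sink conditions. A range of 5–30% is a reasonable place to look.
2. Dermatome the skin to about 350 µm and attach it under a 0.5 mm steel spacer ring. The ring surrounds the array and leaves room for expansion.
3. Rest the skin on dental wax and push the array in for 30 seconds, with a flat syringe plunger if needed. Check insertion depth on spare skin, as denser arrays may penetrate less.
4. Cover the ring and array with a rigid steel grid. Try a disc 28 mm wide and 0.5 mm thick, with about 60 mm² open in the centre.
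5. Set the donor on the grid and clamp everything to the receiver. This is the decisive step, because the clamp must grip the grid itself.
6. Add about 1 mL of solution and seal the donor.
7. Take the first sample within 15 minutes, as the lag may be very short.
8. Run needle-free cells for each compound to measure passage through intact skin.
9. On dismantling, look for swollen, embedded needles and stain with methylene blue to confirm the complete hole pattern.

An imprint with unswollen needles and no delivery is a retention failure. Report it and repeat that cell before ranking. These dimensions rest on limited experience with one hydrogel, so first try the spacer against your own backing thickness and swelling.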